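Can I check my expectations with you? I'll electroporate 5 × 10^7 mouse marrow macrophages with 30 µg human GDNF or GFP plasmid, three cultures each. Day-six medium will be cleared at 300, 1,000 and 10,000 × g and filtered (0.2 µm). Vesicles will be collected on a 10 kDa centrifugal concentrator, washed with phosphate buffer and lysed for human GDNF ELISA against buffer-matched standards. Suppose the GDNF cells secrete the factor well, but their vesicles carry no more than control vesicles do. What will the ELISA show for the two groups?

The outcome depends on where free GDNF goes. It could accompany vesicles into an ultracentrifuge pellet, but this procedure has no such step. The clearing spins leave it in solution, and it passes through the 0.2 µm filter.

The concentrator is different. Secreted GDNF is a glycosylated dimer of roughly 30–40 kDa, so a 10 kDa membrane retains it along with the vesicles. Washing on that membrane removes salts and small molecules while keeping most of the protein. Adsorption may cause some loss, but is unlikely to erase the signal from a well-secreted factor. After lysis, the ELISA cannot distinguish this free GDNF from cargo.

The GDNF group will therefore read much higher than the GFP group, which should be near background, even though their vesicles carry no different amounts. To measure cargo, the vesicles should first be separated from soluble protein by size-exclusion chromatography or density flotation, with GFP medium spiked with matching free GDNF as a carryover control. Protease treatment with and without detergent, followed by protease inactivation before the ELISA, would then show whether any remaining GDNF is enclosed.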